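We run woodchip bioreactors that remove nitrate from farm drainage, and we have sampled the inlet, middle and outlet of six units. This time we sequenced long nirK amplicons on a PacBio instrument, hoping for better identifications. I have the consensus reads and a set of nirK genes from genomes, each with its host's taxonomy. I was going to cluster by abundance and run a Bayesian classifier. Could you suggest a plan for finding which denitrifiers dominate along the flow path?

Train your classifier on lineages in which every rank carries the nirK clade as a prefix. This gene has moved between distant organisms, and some genomes hold divergent copies. Longer reads cannot remove that conflict. If a read's nearest references belong to different phyla, its bootstrap votes can still split and leave you with nothing beyond Bacteria.

Start by aligning the reference proteins with members of published clades and building a tree. Where no published scheme applies, define and name well-supported clades yourself. Assign each copy by its position, regardless of its host's name, and flag uncertain ones as unassigned. Add environmental clones that fall within clades, filling their missing ranks with placeholders.

Next, rewrite the taxonomy file so that entries follow `Clade2_Bacteria;Clade2_Phylum;Clade2_Class;Clade2_Order;Clade2_Family;Clade2_Genus;`. Support can now build for the clade while the host remains uncertain, and different clades from one genus stay apart in your summaries.

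Cluster the reads with OptiClust, beginning at 97% similarity. Abundance-based greedy clustering can pull distinct variants into large OTUs, costing taxonomic detail and masking differences between inlet and outlet. Tightening its threshold may only multiply the OTUs.

Run classify.seqs on the representatives with 50 as a lenient initial bootstrap cutoff, and report each as a clade plus its deepest supported taxon. Compare positions using all OTUs, with permutations restricted within reactors, and repeat over about ten rarefactions to check stability.

Finally, validate the labels, because there is little direct evidence on their accuracy. Hold out some references, count the wrong calls, and adjust the cutoff. Classify against the same sequences with plain labels to see what the prefixes add at each rank. Expect little gain wherever gene and host trees agree. Check the dominant OTUs on the protein tree before naming them in print.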